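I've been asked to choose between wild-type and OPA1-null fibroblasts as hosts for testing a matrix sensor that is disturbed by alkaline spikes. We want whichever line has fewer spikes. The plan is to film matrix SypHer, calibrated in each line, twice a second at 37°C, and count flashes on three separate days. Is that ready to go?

A knockout compared through a reporter gives me pause, since a perturbation can disable the reporting step alone. One inhibitor makes differentiating leukaemia cells look immature, probably by keeping their markers from the surface. Likewise, OPA1 loss can remove flashes while depolarizations carry on. Reports conflict, so any claim about voltage would need checking with simultaneous TMRM, counting its dips and the fraction that flash.

But that error requires me to use flashes as evidence of something else. What disturbs our sensor is the alkaline spike itself, which SypHer measures directly. Whether a line depolarizes less often or simply makes no pH response, it suits us equally well.

I'll run the plan with SypHer alone, choose the line with fewer flashes, and record the result as matrix pH transients per cell per minute.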